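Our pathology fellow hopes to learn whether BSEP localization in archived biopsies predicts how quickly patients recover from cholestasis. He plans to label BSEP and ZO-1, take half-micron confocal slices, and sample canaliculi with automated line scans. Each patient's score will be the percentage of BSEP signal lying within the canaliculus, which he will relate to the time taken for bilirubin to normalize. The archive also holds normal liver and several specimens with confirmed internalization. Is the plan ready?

The share of signal inside the canaliculus is a weak discriminator on automated Bsep profiles from duct-ligated rats. Junctional signal divided by nearby cytoplasmic signal separates cholestatic from normal tissue much better, and also beats center ratios. Human biopsies might behave differently, but a weak score could hide a real association with recovery, so I would revise the plan.

He should select perpendicular scans of straight, unbranched canaliculi using ZO-1 only. Reasonable starting requirements are flat tails, peaks separated by 0.8–2.5 µm and matched within 15%, and a trough under 20% of the lower peak. He should then rank equally on symmetry and trough depth and retain 20–30 per image, since otherwise even controls can differ.

Next he should calculate M/(N + F), excluding the center. Summed over both sides, M is BSEP in 0.5 µm windows on the peaks, N in 0.5 µm of nearby cytoplasm, and F in 1 µm of deeper cytoplasm.

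Before opening the clinical records, he should compare this with center/cytoplasm and whole-profile variance on the same reference scans, and commit to whichever best separates confirmed internalization from mutually consistent normal specimens.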